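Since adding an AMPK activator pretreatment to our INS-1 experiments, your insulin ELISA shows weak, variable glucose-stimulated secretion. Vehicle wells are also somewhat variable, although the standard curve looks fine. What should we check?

The activator may really be suppressing secretion, as AMPK activation can do in INS-1 cells, while the variable vehicle wells suggest added handling noise. A good standard curve makes a kit fault unlikely.

Check first for cell loss from the extra medium changes, since INS-1 cells detach easily. Wash gently, keep DMSO matched at 0.1% or less, and spin supernatants for five minutes at 300 × g, because stray cells carry a lot of insulin. Next, consider passage number and overgrowth, both of which can weaken the glucose response.

To separate these causes, compare untreated, vehicle and activator wells on one plate. Preincubate for one to two hours in KRBH with 0.1% BSA and 2.8 mM glucose, then give one hour at 2.8 mM, 16.7 mM, or 2.8 mM plus 30 mM KCl. Measure insulin content and total protein too.

If untreated cells respond less than about twofold, thaw an earlier passage. If they respond but vehicle wells do not, suspect solvent or handling. If only activator wells fall, with protein and content preserved, the effect is probably real, so titrate to the lowest dose giving strong phospho-ACC and confirm with an unrelated activator. A preserved KCl response points to altered glucose sensing. That depends on mitochondrial ATP production, which some direct activators may impair at high doses (around 10 µM for MK-8722), so check oxygen consumption if secretion falls only at doses beyond the phospho-ACC plateau.

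To exclude assay interference, run one sample at three dilutions and spike a standard into buffer containing activator, expecting 80 to 120% recovery.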